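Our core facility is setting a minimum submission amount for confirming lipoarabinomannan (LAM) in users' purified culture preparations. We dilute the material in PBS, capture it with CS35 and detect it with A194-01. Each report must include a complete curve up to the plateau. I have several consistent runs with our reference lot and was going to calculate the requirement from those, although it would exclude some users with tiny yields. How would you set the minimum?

I would hold off on excluding anyone, because curves from untreated LAM probably understate what these antibodies can do. Many arabinan termini carry succinate or other esters that appear to prevent binding. After mild deacylation, expect the plateau at something like one eighth to one tenth of the present concentration.

Bring some reference material to 0.25 N NaOH and hold it at 37 °C, initially for two hours. Add equimolar acid and desalt. Prepare a control with premixed acid and base, equalize recovered carbohydrate, and titrate both, carrying the treated series four twofold steps lower. Judge them in your sandwich. Direct coating would make the treatment look damaging, probably because sticking to polystyrene requires the fatty acids you just removed.

Then calculate minimum mass as the total LAM needed for the treated dilution series, including replicates and dead volume, divided by fractional recovery. Check recovery at realistic inputs, since desalting losses could consume the saving. Treat submissions and standards alike. The evidence covers only this pair and cultured LAM in buffer, so confirm the shift on several lots before publishing your requirement.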